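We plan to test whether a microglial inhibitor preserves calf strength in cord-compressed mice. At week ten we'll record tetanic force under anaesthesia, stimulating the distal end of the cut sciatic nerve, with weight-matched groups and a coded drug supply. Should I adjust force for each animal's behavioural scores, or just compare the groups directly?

Size differences are the usual objection, and your weight matching covers them.

This does resemble designs where an unrelated trait shifts the score, as deeper surface liquid possibly makes lung cultures seem slower at transporting particles. Microglial drugs can alter pain, and sensitive compressed mice may shorten and widen their steps, probably guarding, so that the stronger group ranks lower. That is why gait needs sensory testing, swimming and endpoint rotarod beside it.

Guarding, however, needs an animal that controls its own movement. Yours will be anaesthetised, with the muscle disconnected from the cord and driven by your stimulator, so it cannot hold back. Compare directly: set optimal muscle length, stimulate supramaximally, and analyse one peak force per mouse.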